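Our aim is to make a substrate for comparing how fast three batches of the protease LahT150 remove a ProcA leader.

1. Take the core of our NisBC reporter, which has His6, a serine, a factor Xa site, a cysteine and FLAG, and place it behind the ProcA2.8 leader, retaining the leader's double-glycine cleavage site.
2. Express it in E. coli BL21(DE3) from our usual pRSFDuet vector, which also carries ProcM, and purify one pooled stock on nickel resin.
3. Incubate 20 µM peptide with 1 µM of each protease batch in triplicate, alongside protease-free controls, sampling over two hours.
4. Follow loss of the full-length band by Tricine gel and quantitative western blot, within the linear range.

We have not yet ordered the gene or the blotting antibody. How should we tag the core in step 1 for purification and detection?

The proposed core is about twenty residues, or 2.5 kDa, behind a leader of roughly 7 kDa. Cleavage therefore removes about a quarter of the mass, which I would expect a Tricine gel to resolve. With both tags on the core, the released leader is invisible on a blot. The free core might wash out or pass through the membrane, but that doesn't matter when the measurement is loss of full-length peptide.

ProcM gives me more pause, because it recognizes this leader and accepts very varied cores. It may well dehydrate the serine and join it to the cysteine, closing a ring around the factor Xa site. That could block factor Xa, but no step here uses it. Neither His6 nor FLAG contains serine, threonine or cysteine, and both lie outside the expected ring, so I expect nickel binding and antibody recognition to survive. Dehydration changes the mass by only 18 Da, far too little to confuse with cleavage.

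Could the core interfere with LahT150? The enzyme mainly recognizes the end of the leader, which is retained, and the six histidines would separate the ring from the cleavage site. Histidines beside that site, or incomplete modification, might affect the absolute rate. All three batches receive the same pooled stock, though, so I see little risk to the comparison. Complete cleavage needs only twenty turnovers per enzyme, and the time course will show whether that takes minutes or hours.

Detection should be easy. A peptide near 10 kDa at 20 µM is about 0.2 µg per µL, so a 5 µL sample puts a microgram in the lane. Coomassie should follow that through most of the reaction, while a western will probably need something like a hundredfold dilution to stay in the linear range already specified. The protease, at a twentieth of the molar concentration and nearly twice the size, should not obscure the band.

I am fairly confident the core is suitable as written. I would order the gene with His6 for purification and FLAG for detection, choose an anti-FLAG antibody that recognizes the tag at the C terminus, such as M2, and go ahead.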